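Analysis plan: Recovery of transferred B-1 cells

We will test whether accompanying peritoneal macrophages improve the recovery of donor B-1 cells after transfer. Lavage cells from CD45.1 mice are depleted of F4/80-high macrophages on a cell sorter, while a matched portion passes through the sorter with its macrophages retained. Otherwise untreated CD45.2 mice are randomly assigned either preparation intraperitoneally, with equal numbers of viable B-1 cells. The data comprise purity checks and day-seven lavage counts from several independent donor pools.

The primary analysis will compare donor B-1 cell recovery between the two recipient groups. For each mouse, recovery equals the number of donor B-1 cells retrieved divided by the number injected. We will model log recovery with preparation as the factor of interest and donor pool as a block, and report the ratio between groups with its 95% confidence interval.

We considered whether macrophage loss in other organs could explain a difference. That concern arises when depletion is achieved by injecting clodronate liposomes, which travel from the cavity to the bloodstream and destroy Kupffer cells even at low doses. Later repopulation can then disguise the damage. Here the macrophages are removed on a sorter, and recipients receive no depleting agent. Their liver and omental macrophages therefore need no early sampling or TIM4 analysis for drug-induced replacement.

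We will apply the usual checks of sort purity and viability, and gate the samples blind to group. A difference will be interpreted as the effect of including macrophages in the transferred preparation.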